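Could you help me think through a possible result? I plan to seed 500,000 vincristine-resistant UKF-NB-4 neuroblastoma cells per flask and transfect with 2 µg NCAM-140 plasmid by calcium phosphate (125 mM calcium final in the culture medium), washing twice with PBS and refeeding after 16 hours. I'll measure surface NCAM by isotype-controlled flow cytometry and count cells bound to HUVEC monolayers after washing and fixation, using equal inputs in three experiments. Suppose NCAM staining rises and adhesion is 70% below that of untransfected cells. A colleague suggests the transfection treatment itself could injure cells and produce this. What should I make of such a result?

The comparison with untransfected cells changes both NCAM expression and exposure to the transfection mixture, so the question is whether that exposure could plausibly remove 70% of adhesion. The calcium concentration decides this. In a standard protocol, 125 mM is the concentration in the precipitation mixture, which is then diluted about tenfold into medium. A final 125 mM in the culture is therefore about ten times the usual dose and roughly seventy times that of ordinary medium. As calcium chloride, it adds roughly 300 mOsm or more, doubling the osmolarity, and encourages heavy precipitation with phosphate and bicarbonate. Sixteen hours of this would probably kill many cells and injure the survivors. Washing and refeeding cannot reverse that, and vincristine resistance is unlikely to offer meaningful protection.

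Injured cells attach poorly and wash off, which could easily account for the whole reduction. Equal inputs do not correct for this, since even cells that exclude dye may adhere badly.

The higher NCAM staining would not rescue the interpretation. Damaged cells are more autofluorescent and bind antibody nonspecifically, which the isotype partly controls for. They also admit antibody to intracellular NCAM, which it does not. Even a real increase on surviving cells would not show that NCAM caused the adhesion loss.

As written, the colleague's explanation is the likeliest, and the result could not be attributed to NCAM. The first step is to check whether 125 mM was meant to describe the precipitation mixture. The experiment should then use about 12.5 mM final calcium, or a gentler method, with identically treated empty-vector cells as the comparator. Flow cytometry should be gated on live cells, and adhesion inputs matched by viable count after recovery. Reduced binding relative to equally healthy empty-vector cells would support an effect of NCAM-140.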